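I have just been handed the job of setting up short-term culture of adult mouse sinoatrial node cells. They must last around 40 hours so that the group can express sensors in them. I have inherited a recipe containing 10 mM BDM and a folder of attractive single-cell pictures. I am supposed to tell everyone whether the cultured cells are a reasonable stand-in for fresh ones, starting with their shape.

Pictures like these come from someone scanning a dish and stopping at a good cell. A few such cells persist in BDM even while the population shortens and rounds over 40 hours, as it would with no uncoupler. My folder could therefore look the same whether the recipe worked or failed.

I need a supplement that keeps the cells long and keeps spindles common, so I will start with 20 µM (S)-nitro-blebbistatin. Plain blebbistatin at around 6.5 µM is my second choice, because length holds but some spindles go, and its fluorescence would trouble FRET.

I also need to stop myself from choosing cells. I will spread each isolation across these two drugs, BDM and medium alone, then take random, wide views at 0 and 40 hours. I will divide elongated cells by all cells, round ones included, and multiply by 100. I will trace every midline and watch field counts for detachment.

Other groups have had varying outcomes, so I will try about three isolations before sizing the full comparison or promising anything.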